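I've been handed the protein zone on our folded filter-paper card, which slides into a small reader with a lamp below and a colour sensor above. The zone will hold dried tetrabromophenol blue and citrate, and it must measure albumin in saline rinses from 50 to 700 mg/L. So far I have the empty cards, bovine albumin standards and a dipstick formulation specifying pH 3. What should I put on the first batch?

Copying pH 3 would keep my blank yellow, but on paper it could cost me half to two-thirds of the slope. I'll start at pH 4, drying 100 mM citrate separately from 5 mM dye. The wet spot needn't share the stock's pH, so pKa reasoning can't settle this. Since the evidence is limited and our reader is different, I'll compare triplicate red-channel calibrations at pH 3, 4 and 5, choosing by slope and linear range. Then I'll vary citrate strength and recheck in real rinses, because excess buffer can flatten the response.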